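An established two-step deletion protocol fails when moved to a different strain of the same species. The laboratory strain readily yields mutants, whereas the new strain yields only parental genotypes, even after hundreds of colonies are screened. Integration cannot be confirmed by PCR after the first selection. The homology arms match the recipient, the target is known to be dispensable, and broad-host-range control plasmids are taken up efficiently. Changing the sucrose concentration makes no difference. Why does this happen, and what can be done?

Most likely the first selection is yielding colonies that never integrated the plasmid. Without sacB they survive any sucrose concentration and remain parental, however many are screened. Uptake of a replicating plasmid demonstrates delivery, but not recombination.

There are three causes to consider, in this order:

1. The new strain has more background resistance. Plate recipient alone at the same density used for selection. If colonies appear, determine the inhibitory concentration and select above it, or change markers. For matings, include a donor-only plate and use an auxotrophic donor if it grows.
2. Integration is too rare in this strain, perhaps because of restriction or weaker recombination. Compare control plasmid transfer quantitatively between strains, extend the arms to 1 to 1.5 kb, and scale up delivery. Conjugation or suitably methylated DNA can reduce restriction losses.
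3. The PCR misses real integrants. Test for the backbone, then both junctions, since either arm can recombine. Backbone-negative colonies are background, while backbone without a junction suggests donor carryover, free plasmid or insertion elsewhere.

The recipient-only plate and backbone PCR are the quickest tests. Proceed to counterselection only with purified, junction-positive, sucrose-sensitive clones, after which 20 to 50 colonies should suffice for a neutral deletion.

If there are no true integrants, try a replicating donor, which allows more time for recombination, though success depends on the host. Put an FRT-flanked resistance gene and GFP between the arms, and sacB and a red chromoprotein on the backbone to reveal plasmid persistence. Grow transformants without selection, then plate on the cassette's antibiotic plus sucrose. Confirm green colonies lacking red by PCR from outside the arms, then excise the cassette with Flp, leaving one scar.

Alternatively, use a temperature-sensitive replicon, or a curable CRISPR plasmid with a repair template to select against the parental allele.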